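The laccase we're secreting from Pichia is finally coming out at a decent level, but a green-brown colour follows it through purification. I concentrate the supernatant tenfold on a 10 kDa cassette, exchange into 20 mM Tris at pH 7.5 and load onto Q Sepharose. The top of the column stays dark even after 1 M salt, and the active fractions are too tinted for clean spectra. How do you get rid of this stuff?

I'd add a hydrophobic interaction step before the Q column. This is most likely the usual pigment from methanol-grown Pichia, which concentrates with the protein and binds anion exchangers very tightly, so more diafiltration rarely clears it. Some of the green colour has been attributed to released alcohol oxidase.

1. Test aliquots of concentrate with 1, 1.5 and 2 M ammonium sulfate in 20 mM phosphate at pH 6 to 6.5. Spin and assay, then use the highest concentration that leaves the activity soluble.
2. Filter, load onto Phenyl Sepharose and wash to baseline. Much of the colour usually passes through. Elute with a gradient to zero salt over 10 to 15 column volumes, keeping the flow-through until you've assayed it.
3. Desalt and run Q in 20 mM Bis-Tris or histidine at pH 6, provided your laccase has a pI below about 5, as many fungal ones do. Use a shallow gradient to 0.4 M NaCl and pool narrowly. Chloride inhibits laccases, so desalt before judging recovery.
4. If a tint remains, finish on Superdex 200, which separates laccase from small pigments and the much larger alcohol oxidase octamer.

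If phenyl gives poor recovery, pass the concentrate through a little disposable Q or DEAE resin at just enough salt to keep the laccase from binding. Activated charcoal at 0.1 to 0.5% for 15 minutes is another fallback, but try an aliquot first because it also adsorbs protein.

Clean the stained column in reverse flow with 2 M NaCl, then 1 M NaOH for an hour or two. Some staining may be permanent and is acceptable if capacity and pressure are normal. Harvesting earlier can reduce the pigment load next time.

Follow activity per A280 and the absorbance near 400 nm as you go. A typical laccase should end up blue when concentrated, with a peak near 600 nm and a shoulder at 330 nm, so that colour is worth keeping.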